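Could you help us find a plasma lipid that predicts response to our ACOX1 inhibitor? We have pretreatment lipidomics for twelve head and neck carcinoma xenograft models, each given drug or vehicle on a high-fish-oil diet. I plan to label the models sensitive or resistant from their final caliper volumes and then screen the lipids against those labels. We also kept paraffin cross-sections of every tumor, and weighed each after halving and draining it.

Volume-based labels could class responding models as resistant, sending your screen after the wrong lipids. Under this regimen, cancer cells can vanish while fluid, necrosis and perhaps stroma preserve bulk.

Rebuild the labels first. Blindly score whole sections for pan-keratin-positive cells with intact nuclei, outside necrosis. Express their area as a share of all tissue, necrosis and stroma included, and multiply by drained weight. Screen your lipids against each model's log drug-to-vehicle ratio of that burden. Support for this effect is still preliminary, so inspect the histology wherever the two rankings disagree.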